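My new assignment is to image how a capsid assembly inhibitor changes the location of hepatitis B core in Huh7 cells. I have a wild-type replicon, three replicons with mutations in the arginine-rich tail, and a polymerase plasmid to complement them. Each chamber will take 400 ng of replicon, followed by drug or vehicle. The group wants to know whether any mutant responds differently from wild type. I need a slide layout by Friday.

Everything depends on the vehicle chambers giving an honest starting distribution. My instinct is to complement generously, but high polymerase plasmid doses reportedly reduce nuclear core for this kind of mutant in Huh7. If the drug also moves core toward the cytoplasm, I might have little left to see.

A fifth of 400 ng is 80 ng, so I will start beneath that, at 50 ng. Even a small amount may cost some nuclear signal, so each construct also gets drug and vehicle chambers with empty vector in place of polymerase.

I cannot pencil in wild type as cytoplasmic, either. It can be noticeably nuclear, especially early on or with little protein made. It gets the same DNA amounts, fixation time and antibody as the mutants, and parallel lysates will show whether core levels are comparable.

Before using any drug, I will score coded slides of wild type and a known nuclear mutant with and without the 50 ng, at matched core levels. A fall in either nuclear share means I reduce the dose. Otherwise, Friday's layout is four constructs, two polymerase conditions and two treatments, making sixteen chambers per replicate.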